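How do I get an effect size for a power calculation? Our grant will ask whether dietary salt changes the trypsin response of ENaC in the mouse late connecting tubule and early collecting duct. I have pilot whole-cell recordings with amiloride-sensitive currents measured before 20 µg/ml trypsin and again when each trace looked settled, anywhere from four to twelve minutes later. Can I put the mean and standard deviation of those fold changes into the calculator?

Collect a new pilot first, because both numbers depend on when you stopped. Trypsin-stimulated current generally tops out after 3–5 minutes and then declines, so late readings miss activation. Meanwhile, current in this segment rises spontaneously, and the cells you waited longest for gained the most drift. You cannot assume that these errors cancel.

Wash 4 µM amiloride out and back in every two minutes, making sure it clears fully. For each cycle, take ΔI as the current just before reapplication minus the blocked current. Record two baseline cycles, with the second read at −1 minute, then add trypsin to both solutions at zero. Calculate R = ΔI(+3)/ΔI(−1).

For each diet, put separate cells through a mock exchange on that schedule. Subtract their mean R from each treated cell's R. Plan around a meaningful difference in these corrected values, allowing for variation among mice and uncertainty in the mock means.

The timing rests on one laboratory's experience. Record beyond five minutes in your pilot, and move the reading for all groups beforehand if your peak falls elsewhere.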